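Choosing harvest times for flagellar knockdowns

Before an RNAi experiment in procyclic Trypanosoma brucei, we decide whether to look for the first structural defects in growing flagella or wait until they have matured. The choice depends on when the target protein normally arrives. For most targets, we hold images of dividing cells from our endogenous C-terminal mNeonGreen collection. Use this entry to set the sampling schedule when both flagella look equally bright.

1. Keep the schedule provisional. C-terminal tagging can erase old-flagellum enrichment despite correct localisation, possibly by replacing the regulatory 3′ untranslated region or disrupting interactions. How often is unknown.
2. Make an N-terminal mNeonGreen line retaining that region, because the existing images describe only one fusion.
3. Calculate new/old background-subtracted intensity per micrometre in both lines, since flagellar lengths differ.
4. Sample growing flagella if both ratios are near one, which supports early arrival. Otherwise, include mature flagella and check timing by antibody in wild-type cells, because either tag could mislead.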